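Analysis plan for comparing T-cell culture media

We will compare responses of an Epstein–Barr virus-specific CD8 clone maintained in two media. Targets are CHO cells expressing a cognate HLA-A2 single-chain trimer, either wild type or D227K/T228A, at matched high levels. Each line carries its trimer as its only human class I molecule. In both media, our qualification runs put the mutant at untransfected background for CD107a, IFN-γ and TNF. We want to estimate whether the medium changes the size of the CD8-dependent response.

The D227K/T228A line will serve as the reference. This mutant removes CD8 binding while leaving the TCR contact surface intact. It therefore misleads when used as an unrecognisable ligand on cells that also display nonstimulatory HLA-A2, because those neighbouring molecules supply CD8 binding and activation returns. Such a design would need a validated TCR-contact mutant, with V152E preferred to K66A, which can retain activity and reduce expression.

Our targets carry no second HLA-A2 molecule to provide that rescue, and CD8 dependence is the quantity we want. The existing control is appropriate.

Each independent run will include both media, with wild-type, mutant and untransfected targets in three-hour cocultures. We will gate live, single T cells and average technical replicates. For each marker and medium, the CD8-dependent response will be the percentage positive with wild type minus the percentage positive with the mutant. We will calculate the difference between media within each run and report its mean and 95% confidence interval across runs. CD107a will be the primary outcome, and the cytokines will be secondary.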